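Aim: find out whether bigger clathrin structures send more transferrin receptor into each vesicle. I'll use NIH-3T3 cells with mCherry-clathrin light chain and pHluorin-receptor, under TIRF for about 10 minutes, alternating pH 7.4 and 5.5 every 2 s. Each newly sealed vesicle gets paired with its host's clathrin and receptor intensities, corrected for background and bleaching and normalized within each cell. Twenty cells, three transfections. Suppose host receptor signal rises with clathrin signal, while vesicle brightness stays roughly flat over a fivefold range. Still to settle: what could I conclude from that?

I could conclude that, over this range, bigger clathrin structures hold more receptor but do not send appreciably more into each vesicle. That fits large structures budding off a fairly standard portion at a time.

The rising host signal shows that the imaging can register differences in receptor amount. Pairing each vesicle with its host and normalizing within cells keeps expression differences from driving the comparison.

Could the acid pulses alter invagination size enough to flatten the relationship? They would have to selectively shrink buds from large hosts, or enlarge those from small ones, enough to cancel a trend across a fivefold range. That is unlikely. All hosts see the same 2 s pulses, and a uniform shift would leave the trend intact. The familiar acid block of endocytosis depends on sustained cytosolic acidification, which brief external pulses should largely avoid.

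I'll report the slope of vesicle brightness against host clathrin with a confidence interval, accounting for cell and transfection, and describe receptor load per vesicle as largely independent of host size.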